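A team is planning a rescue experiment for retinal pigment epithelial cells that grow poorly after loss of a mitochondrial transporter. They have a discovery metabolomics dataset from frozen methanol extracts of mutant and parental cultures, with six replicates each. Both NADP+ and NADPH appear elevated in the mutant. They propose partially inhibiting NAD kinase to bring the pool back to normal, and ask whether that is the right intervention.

**1. What must be established before choosing the rescue?**

They must establish that the pool really is elevated. Generic preparation lets these cofactors break down and interconvert, and a mutation can alter both those losses and ion suppression. Every replicate could share a bias that makes a depleted pool look enlarged, in which case inhibition would worsen the shortage. The frequency of such reversals is unknown. Falling precursors, pentose phosphate intermediates or products of NADP-dependent reactions would raise suspicion, so they should look at those now. Even reassuring patterns leave remeasurement necessary.

**2. How should they obtain a dependable measurement?**

They need new cells, because no calibration recovers what the frozen extracts lost. They should plate about five replicates per genotype, plus protein and spike wells. Immediately after aspiration, each extraction well receives cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, ideally containing isotope-labeled standards. About three minutes on ice stops the enzymes. Roughly 9 µL of 15% ammonium bicarbonate per 100 µL then neutralizes the acid before it destroys NADPH. Cold centrifugation and targeted LC-MS follow that day, with a newly prepared curve for each cofactor.

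For both genotypes, spare wells receive solvent spiked with either NADP+ or NADPH. These reveal conversion and give recovery as (spiked result − unspiked result) / amount added. The genotypes must differ far less in recovery than in the pool size claimed.

**3. How does the result decide the experiment?**

They should plot (moles NADP+ + moles NADPH) / protein for every replicate, alongside each form and the fold change with its confidence interval. A confirmed rise justifies testing inhibition, whereas a fall argues for replenishment. The validated assay governs, and any disagreement should be reported.

If the direction is disputed, restoring the transporter should reverse the change. Where the pentose phosphate pathway is involved, overnight [1,2-13C]glucose labeling adds evidence about NADPH production, though not pool size. The lactate M+1/M+2 ratio, after natural abundance correction, approximates oxidative pathway flux relative to glycolysis.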